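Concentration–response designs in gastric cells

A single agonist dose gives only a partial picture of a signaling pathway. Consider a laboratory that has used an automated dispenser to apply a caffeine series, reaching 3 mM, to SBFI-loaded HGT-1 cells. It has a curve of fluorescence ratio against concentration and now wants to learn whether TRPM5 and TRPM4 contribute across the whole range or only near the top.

Most people would repeat the series with a fixed dose of TPPO and look for a flatter curve. At 500 μM, however, TPPO alone gives these cells about the same rise as 3 mM caffeine, and the top response roughly doubles. Subtracting the new baseline can leave that response looking untouched, even though silencing TRPM5 eliminates most of it. Nicotine also displaces the curve's starting point, downward, and 9-phenanthrol shares SBFI's spectral range.

Generate the curves in knockdown cells instead. Prepare one population silenced for each channel, together with mock and non-targeting populations, and check transcripts by qPCR. Run vehicle and the full series in each, allowing six wells per point and no fewer than four independent experiments. Plot R(caffeine)/R(vehicle) − 1 at 30 minutes. Wherever the control response clearly exceeds noise, calculate inhibition as 1 − response(knockdown)/response(control).

TPPO's behavior is established only at that high concentration, and its cause is unproven. Add a blocker curve only if titration without caffeine identifies a dose with a steady baseline.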